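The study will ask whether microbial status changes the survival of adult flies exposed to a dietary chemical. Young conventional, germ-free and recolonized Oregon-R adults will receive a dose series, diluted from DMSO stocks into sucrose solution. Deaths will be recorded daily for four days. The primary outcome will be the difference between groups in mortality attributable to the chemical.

All groups will be planned at 0.25% DMSO, from 400× stocks. Tolerance in conventional flies cannot set this level, because 2.5% leaves their survival intact yet kills germ-free flies under these conditions, inflating apparent toxicity.

Before dosing, every group, including recolonized flies, will spend four days on 0%, 0.25% and the laboratory's customary level, in triplicate vials. We will require good solvent-free survival and fix one concentration tolerated by the most sensitive group. The main experiment will retain vehicle and solvent-free controls, and each effect will be estimated against that group's own vehicle control.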